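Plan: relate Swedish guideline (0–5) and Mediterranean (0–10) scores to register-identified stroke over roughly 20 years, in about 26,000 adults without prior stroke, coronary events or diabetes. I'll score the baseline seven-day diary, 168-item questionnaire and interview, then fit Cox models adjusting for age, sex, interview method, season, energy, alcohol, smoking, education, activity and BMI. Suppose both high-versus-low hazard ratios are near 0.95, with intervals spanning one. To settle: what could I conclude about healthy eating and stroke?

Let's start with what we are comparing: people who reported a healthy diet at baseline and people who didn't. We want that to represent decades of different eating, but diaries are noisy and habits drift. Random error pulls the groups' true diets together. If we retain roughly half the contrast, a true hazard ratio of 0.80 appears as about 0.89.

Next, we ask whether the remaining errors fall evenly, and they probably don't. Someone who improved their diet after learning of hypertension or high cholesterol enters our high-scoring group carrying years of vascular risk. Excluding stroke, coronary events and diabetes leaves that person in. Heavier people also tend to underreport selectively, especially fat and sweets, so adjusting for energy and BMI only partly repairs their scores. These errors would need to add only about 7% to the high scorers' risk to turn 0.89 into 0.95, which is quite plausible.

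Does agreement between the two scores reassure us? It helps little, because both come from the same reports and inherit the same errors. Having 26,000 people narrows the intervals without removing that bias.

So we can conclude that neither baseline score showed a clear association with stroke, but we cannot conclude that healthy eating makes no difference. A worthwhile benefit could be hidden, although these results don't demonstrate one. We should repeat the models excluding implausible energy reporters and, if recorded, people who previously changed their diet, and use any repeat assessments to estimate dilution. Movement further below one would support masking, while an unchanged estimate would still leave random error and later dietary change unresolved.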